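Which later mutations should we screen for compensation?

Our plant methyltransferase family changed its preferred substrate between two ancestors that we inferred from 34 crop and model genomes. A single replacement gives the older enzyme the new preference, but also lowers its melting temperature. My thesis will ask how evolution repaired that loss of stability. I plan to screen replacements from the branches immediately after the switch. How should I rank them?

Best answer: Redo the reconstruction with many more plants before ranking anything. Your screen assumes that the destabilizing residue was already present on those branches. With so few genomes, independent recent gains can masquerade as one old gain and still switch specificity in your assay. You could then find stabilizers that "compensate" for a mutation that had not yet happened.

Mine transcriptomes for all usable homologs, prioritizing early-diverging members within each lineage and near outgroups. Infer a fresh tree, both ancestors and their list of differences. Trace the residue across the tips and inspect its posterior probability at each ancestor. Carriers confined to separate nested groups suggest repeated origins. Nobody can promise how many sequences suffice, so check that the assignment holds across increasingly large subsets. Then assay the updated candidates in the updated older enzyme, even if both ancestors retain their previous substrate preferences.

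If the replacement stays put and still works, pursue your planned screen. If it moves, look for compensation around each later origin, and seek another explanation for the original switch.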